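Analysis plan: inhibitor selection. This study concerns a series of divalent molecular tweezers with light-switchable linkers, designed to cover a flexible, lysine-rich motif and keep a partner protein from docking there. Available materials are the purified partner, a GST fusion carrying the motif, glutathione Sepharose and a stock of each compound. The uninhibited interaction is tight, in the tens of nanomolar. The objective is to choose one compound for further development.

Make the primary comparison in solution, with compound reaching the motif before the partner does. Such tweezers can adsorb to Sepharose, so pull-downs may reward whichever does not stick. They may also fail to displace a tight, preformed complex.

Preincubate 50 nM Cy5-labelled motif peptide with solvent or each compound at one soluble concentration, initially 20 µM. Titrate partner on a fixed schedule, holding peptide and compound constant, and record anisotropy.

Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F and x are total peptide and partner, and r0 and rmax are the starting and saturating anisotropies.

The endpoint is apparent KD divided by solvent KD. Select the largest reproducible ratio, treating compounds unresolved by their confidence intervals as tied. Extend unsaturated curves, and check intensity, free-dye controls and aggregation.

Experience with this approach is limited, so fine rankings require independent repeats. Confirmatory pull-downs will include only compounds that neither colour bait-free beads nor retain prey on them.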